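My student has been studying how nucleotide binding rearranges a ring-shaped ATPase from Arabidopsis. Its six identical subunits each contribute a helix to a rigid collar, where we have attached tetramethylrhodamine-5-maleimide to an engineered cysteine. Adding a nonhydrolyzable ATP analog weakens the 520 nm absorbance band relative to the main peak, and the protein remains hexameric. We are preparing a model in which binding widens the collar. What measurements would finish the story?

You still need to distinguish widening from tightening. A tighter collar could lock these short-tethered rhodamines at angles that prevent stacking, weakening the dimer band even as they approach. Support for such behavior is slim, so see what the band does in structurally characterized states, and use it just to tell them apart.

Let homo-FRET, the transfer of energy among identical dyes, decide the direction. Have your student make rings with 0.05 dye per subunit, where labeled rings mostly bear one dye, and with 0.5, where most bear several. Titrate the analog into each and determine the anisotropy as (IVV − G·IVH)/(IVV + 2G·IVH), using G = IHV/IHH. V and H specify the polarizer settings, excitation first.

Widening weakens transfer and raises anisotropy in the multiply labeled rings, while tightening lowers it. Either conclusion needs a flat single-dye control and a mean lifetime unaffected by labeling or nucleotide, because changes in quenching also shift anisotropy. Compare the fitted midpoint with nucleotide binding, and report the direction of movement without assigning a collar diameter.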